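A hasty reader of a blood analyser's report might conclude that isolating white cells had enriched the monocytes. In fact, handling makes neutrophils discharge the enzyme by which the machine knows them, and some are assigned to the wrong class.

Similarly, a probe for T cell receptors can miss impaired cells in tumours, probably because their receptors are too sparse or weak. Both methods overlook cells whose condition has changed their labelling.

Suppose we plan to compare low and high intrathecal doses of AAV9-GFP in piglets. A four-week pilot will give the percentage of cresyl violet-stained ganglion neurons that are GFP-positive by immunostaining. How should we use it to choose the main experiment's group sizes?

Sample size depends on a difference measured through a stain. If harsher treatment removes that stain, the groups are biased unequally. Cresyl violet stands where the enzyme and probe stood, so the high dose could read low, shrinking the difference and inflating the number of animals required.

Piglets need checking, but in mice, high-dose intrathecal AAV9-GFP leaves some strongly positive neurons without Nissl staining, probably through overexpression, and replaces others with satellite cell nodules. Cresyl violet is also a Nissl stain. Search the pilot's GFP images for uncounted neurons with nuclei, add them to positives and totals, and calculate group sizes from both sets of per-animal percentages. Grade nodules blind on hematoxylin and eosin sections before committing, since lesions would put the dose itself in question.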